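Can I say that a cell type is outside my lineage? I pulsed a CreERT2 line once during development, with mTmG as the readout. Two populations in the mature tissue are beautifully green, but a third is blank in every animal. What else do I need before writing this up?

Most people would stain harder, but antibodies cannot reveal cells that never recombined. After one pulse, Rosa26 reporters can differ over tenfold in recombination, hiding one fate while others shine. With Wnt2-CreERT2, dim R26R-EYFP marks many more cells than mTmG. Your driver may rank them differently, so cross it to EYFP/mTmG mice, compare labeled fractions of live cells within several litters, and search the blank population using the more efficient reporter. Until then, write that labeling was undetected but a contribution remains possible.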